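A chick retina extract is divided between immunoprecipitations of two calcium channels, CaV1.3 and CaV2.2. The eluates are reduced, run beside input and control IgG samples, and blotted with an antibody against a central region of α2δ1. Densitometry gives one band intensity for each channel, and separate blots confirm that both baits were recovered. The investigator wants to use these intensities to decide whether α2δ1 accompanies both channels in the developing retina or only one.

Let A be the amount of α2δ1 loaded from a precipitate. Its unsaturated, background-corrected signal is S = k × f × A, where k reflects the antibody and exposure, and f is the fraction of that pool the antibody recognizes.

Comparing lanes directly assumes that f is constant. Yet different partners may bind differently modified pools, so a blank can mean that either A or f is near zero. The input cannot distinguish these cases, because it mixes all the pools.

Now measure the same precipitate with internal and N-terminal antibodies. The amount cancels in the ratio:

R = S(internal) / S(N-terminal) = constant × f(internal) / f(N-terminal).

Variation in R between partners therefore suggests unequal recognition. Separate epitopes supply the information that one antibody lacks, which leads to this procedure.

1. Choose chicken-reactive antibodies to the α2 N terminus for scoring and δ1 for confirmation. Keep the internal antibody as a supplement.
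2. Prepare one blot per antibody, each carrying both reduced eluates, input and IgG. Gradient gels and 0.2 µm PVDF retain both chains. Use secondaries that avoid comigrating IgG.
3. Image full lanes, recording possible α2 fragments near 75 kDa separately.
4. Accept association when N-terminal and δ1 signals reproducibly exceed IgG. Declare it undetectable only when every probe is negative despite good capture.
5. Compare R, then reload at equal N-terminal signals to exclude a detection limit.
6. Test whether sugars affect f. Heat some washed beads for 10 minutes at 100°C in phosphate buffer, pH 7.7, with 0.5% SDS and 1% β-mercaptoethanol. After cooling, add octylthioglucoside to 0.65% and incubate with and without PNGase F for 18 hours at 37°C. Apply both α2 antibodies, expecting a shift from 140–150 kDa to roughly 100 kDa.

Evidence that f varies is sparse, and sugar masking remains a hypothesis that only restored internal signal would support. Digestion therefore cannot substitute for step 4.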